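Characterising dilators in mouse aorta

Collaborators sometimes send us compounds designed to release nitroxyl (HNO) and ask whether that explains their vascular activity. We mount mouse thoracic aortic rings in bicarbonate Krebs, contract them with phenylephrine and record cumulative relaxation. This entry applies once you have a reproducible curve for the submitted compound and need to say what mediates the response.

1. Make all bath and wash solutions with EDTA, starting at 26 µM. Simply adding the HNO scavenger L-cysteine to unchelated Krebs can miss a real donor, even at millimolar strength with a brief incubation. Trace copper may convert HNO to nitric oxide (NO), which escapes cysteine, although this explanation is unproven.

2. Record full curves to the compound and to Angeli's salt in parallel, each alone and five minutes after 3 mM cysteine. The evidence for EDTA rests on one donor in rat mesenteric arteries, so this known HNO source is your check that the conditions suit mouse aorta.

3. Include Angeli's salt for every genotype or disease group. Cysteine can work in diabetic vessels yet fail in healthy ones in the same unchelated buffer. That contrast alone does not demonstrate different mediators.

4. Treat separate rings with 100 µM hydroxocobalamin for 15 minutes to look for NO. The NO donor DEA/NO should shift roughly four- to eightfold. A negative result for your compound does not validate the cysteine test. ODQ is no substitute, because it suppresses responses to both species.

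5. Calculate ΔpEC50 as control pEC50 minus scavenger pEC50, and fold shift as 10^ΔpEC50. Give confidence intervals for ΔpEC50 and the change in maximum. Either a rightward shift or a reduced maximum is inhibition, and one can occur without the other.

6. Interpret the two agents together. Inhibition of both supports HNO without proving it, since cysteine can also inhibit sulfide donors. Inhibition of Angeli's salt alone argues against extracellular HNO. If neither is inhibited, the assay has failed.

7. Label earlier negative runs lacking both chelator and positive control as inconclusive, state their buffer and repeat them with EDTA. Keep any clear inhibition seen without EDTA, because the risk concerns false negatives.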